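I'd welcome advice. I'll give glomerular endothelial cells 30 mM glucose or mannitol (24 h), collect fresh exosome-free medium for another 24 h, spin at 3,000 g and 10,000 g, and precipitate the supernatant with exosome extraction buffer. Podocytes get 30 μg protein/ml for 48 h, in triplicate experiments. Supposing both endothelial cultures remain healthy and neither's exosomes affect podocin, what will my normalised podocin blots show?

If the exosomes are inactive, a difference in podocin would have to come from something travelling with them. One candidate is glucose itself. However, the treatment medium is replaced before collection, small sugars are not precipitated, and the pellet is diluted again for dosing. Even assuming 30 mM in the collection medium, a rough hundredfold overall dilution would add only 0.3 mM, far below a high-glucose challenge.

A more serious candidate is soluble protein, because precipitation reagents also bring down non-vesicular material, and high glucose can increase endothelial secretion of factors such as TGF-β. Lowering podocin would generally take active TGF-β at around nanograms per millilitre. As a rough estimate, conditioned medium contains a nanogram per millilitre or less, mostly latent, and only part would be recovered. Assuming the collection medium contains depleted serum, much of the 30 μg/ml dose will be ordinary serum protein shared by both preparations. The difference in active factor is therefore probably too small to matter, and healthy cultures should contribute little material from dying cells. Residual precipitant should also be dilute and similar in both arms.

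The normalised blots should therefore show about the same podocin with high-glucose and mannitol preparations, giving a ratio near 1 within ordinary blot variation. Both should also be close to untreated podocytes, if that lane is included.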